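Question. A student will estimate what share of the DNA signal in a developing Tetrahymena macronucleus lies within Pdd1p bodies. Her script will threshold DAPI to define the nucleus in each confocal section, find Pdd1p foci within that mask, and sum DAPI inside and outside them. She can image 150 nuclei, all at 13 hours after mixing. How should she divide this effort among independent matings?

Model answer. Every replicate will rely on one stain both to decide which pixels count and to weigh them. If a compartment stains weakly for its content, it is penalized twice, first by exclusion and then by underweighting. Repetition only narrows the error bars around the biased value.

Pdd1p bodies are dim with DAPI, so her threshold may cut them out, and those that survive will contribute little. She would report a consistently small share. Yet the bodies react strongly with anti-DNA antibody and are probably enriched in DNA. No explanation is established, and other dyes may fail similarly.

She should first use a pilot mating to establish staining with a sequence-independent antibody against double-stranded DNA, including DNase and omission controls, and FISH for a repeated eliminated element as support. The script must fill holes in the nuclear mask, outline bodies from Pdd1p alone, and sum the antibody signal, with DAPI reported for comparison. She can then spread the imaging over, say, five matings of thirty nuclei, treating each mating as one replicate and reporting the share of antibody staining rather than an absolute share of DNA.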